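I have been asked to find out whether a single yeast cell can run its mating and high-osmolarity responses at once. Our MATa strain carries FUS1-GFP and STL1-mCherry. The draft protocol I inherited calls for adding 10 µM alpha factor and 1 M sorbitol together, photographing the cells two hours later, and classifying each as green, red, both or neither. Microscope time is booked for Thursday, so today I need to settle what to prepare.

I will replace the sorbitol with 0.75 M KCl and check survival under the double treatment. Sorbitol is well tolerated alone, but with this much pheromone I could lose about a third of the cells in two hours, against roughly one in twenty with KCl. Dead cells stop making GFP and can glow red, so I would be scoring them as cells that chose the stress response.

I need normal-strength synthetic complete medium containing 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor, mixed 1:1 with log-phase culture. Those death rates rest on limited strain evidence, so I will pilot untreated, pheromone-only, salt-only and combined tubes. Before treatment, at two hours and at the end, I will stain with 0.01% methylene blue and count blue cells among several hundred.

On Thursday I must exclude dead cells without relying on either reporter, record the fraction removed, and image the treated reporter-free parent. I should also extend the booking to three hours, because salt delays mating induction.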